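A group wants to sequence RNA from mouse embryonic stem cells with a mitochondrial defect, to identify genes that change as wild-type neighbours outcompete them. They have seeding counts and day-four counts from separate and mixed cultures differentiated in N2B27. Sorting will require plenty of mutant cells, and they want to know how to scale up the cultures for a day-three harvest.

Most people would first put more cells in each well. Following how the counts arise shows why that could yield RNA from cells that are barely competing.

A mutant population seeded alone at S cells ends at F cells, giving an expansion M = F/S that already includes its intrinsic defect. In coculture, neighbours reduce that expansion by a fraction E, leaving C = M(1 − E). Elimination is therefore E = 1 − C/M.

However, E depends on the medium. Mutants survive through ATF4, a stress effector induced by amino acid shortage. Wild-type neighbours appear to increase their uptake of L-proline, which represses ATF4 and kills them. Available proline is roughly the amount supplied minus the amount consumed, so crowded wells probably run out. ATF4 then stays high, C approaches M, and the process to be sequenced fades.

The procedure follows from this.

1. Seed about 20,000 total cells/cm², or 40,000 of each genotype per well of a 12-well plate, with monocultures at the same total density. Include half and double that density, since evidence for the trend is thin and results vary between labs.
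2. Replace a fixed volume of medium containing about 0.2 mM proline daily. Avoid excess, because an extra 0.5 mM triggers apoptosis even in wild-type monocultures.
3. Count on days three and four and calculate E. Choose the density with the highest E and healthy monocultures, trying fewer cells first if E is small.
4. Confirm that day-three mutant ATF4 is high alone and low in coculture.
5. Check that proline-free medium, given from day one for 48 hours, restores ATF4 and survival without blocking differentiation. Half the normal proline should restore elimination, while 20 nM halofuginone should rescue mutants in normal medium.
6. Test depletion in dense wells by measuring proline in spent medium and seeing whether replenishment restores elimination.

Finally, collect enough RNA by pooling more wells at the chosen density.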